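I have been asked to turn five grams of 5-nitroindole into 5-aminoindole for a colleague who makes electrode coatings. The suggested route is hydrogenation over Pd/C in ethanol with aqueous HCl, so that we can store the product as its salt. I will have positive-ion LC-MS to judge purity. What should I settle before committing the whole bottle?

Normally I would hydrogenate in HCl until the nitro compound disappeared, but complete conversion would not tell me whether chlorine had entered the product. With 7′-nitronaltrindole, Pd/C in HCl buffer gives a monochlorinated amine byproduct. Whether my simpler indole does likewise is unsettled. One possible route, chloride capture as the hydroxylamine loses water, could operate here too.

I will take two small portions of salt-free substrate to completion over Pd/C, one with HCl and one with acetic acid. My amine belongs at m/z 133, so I will search both crudes for a separate peak with a 3:1 pair at 167/169.

Is acetic acid certain to solve it? No. It gives a good yield with the naltrindole compound and should prevent chlorination, but it is only the first thing to try, and my crude must confirm it.

If both runs show the pair, I will look for stray chloride or chlorinated starting material. If neither does, I will proceed and recheck the full batch. If only the HCl run does, I will scale up in acetic acid.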